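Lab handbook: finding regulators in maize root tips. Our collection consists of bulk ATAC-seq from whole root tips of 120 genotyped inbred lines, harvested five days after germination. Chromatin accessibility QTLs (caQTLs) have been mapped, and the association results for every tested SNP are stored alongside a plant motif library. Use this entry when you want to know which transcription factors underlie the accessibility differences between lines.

1. Obtain single-cell ATAC data from root tips of the same age. An unrelated inbred will do, because these data only define regions.
2. Build region sets for cortex, endodermis and the other cell types, keeping broadly open regions separate. An endodermal factor affects few peaks, so pooling buries it under unrelated caQTLs and nonfunctional motif matches.
3. **Take both caQTLs and tested, non-associated control SNPs from inside each set.** Genome-wide controls would make a cell type's ordinary motif content resemble a genetic effect.
4. Calculate delta as the more accessible allele's motif score minus the other allele's. Start by calling |delta| > 2 altered, then try nearby cutoffs, because scoring scales differ.
5. Run Fisher's exact test on caQTL/control by altered/unaltered. Correct across all motif and set combinations, and group similar motifs to avoid overcounting factors.
6. Sum each motif's deltas over the set's caQTLs for direction. Positive totals suggest opening, and negative totals suggest closing.
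7. Add a pooled test to catch root-wide factors.
8. Seek binding or mutant evidence, since motifs only nominate candidates.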